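At body temperature, in a buffer containing the mild detergent CHAPS, a scaffolded receptor-binding protein domain can already be partly unfolded. Its detergent-free melting point would never warn you. The detergent probably coats greasy surfaces exposed by unfolding. Supply enough of something that slightly prefers one shape of a protein, and you move the whole population.

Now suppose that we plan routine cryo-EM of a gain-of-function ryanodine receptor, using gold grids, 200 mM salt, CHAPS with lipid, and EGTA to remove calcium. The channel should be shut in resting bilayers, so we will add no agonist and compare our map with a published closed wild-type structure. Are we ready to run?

Once again, we are borrowing an expectation from a medium without detergent. For folded and unfolded, read closed and open. Our channel needn't unfold at all, but this preparation does favour opening, with CHAPS the probable reason. We could mistake ordinary gating movements for the mutation's structural effect.

So we aren't ready. A sensitized mutant can be mostly open here without agonist, although identically treated wild type stays closed. Record both in bilayers with 2 mM ATP at 40 nM free calcium, and if the mutant responds much more, allow for an open majority. Then prepare your own wild type with the same detergent, buffer, grids and processing. Read class fractions only against that sample, and compare structures in the same state.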